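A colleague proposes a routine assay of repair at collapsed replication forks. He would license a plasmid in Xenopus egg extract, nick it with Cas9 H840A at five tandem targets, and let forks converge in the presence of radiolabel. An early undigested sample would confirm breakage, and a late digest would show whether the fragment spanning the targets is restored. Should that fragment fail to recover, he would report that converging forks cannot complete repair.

Run a one-target plasmid beside the array, and judge both against the signal expected without repair. In egg extract, five tandem H840A targets collapse converging forks efficiently but give no detectable completion. One target collapses them inefficiently yet gives detectable, highly variable synthesis, so the array alone cannot support his claim.

1. Give each plasmid a nuclease-dead control. Add the Cas9 complex for the last 10 minutes of the 30-minute licensing incubation, and plan several independent experiments.

2. Calculate collapse from undigested early samples as f = 2L/(L + C), where L and C are linear and circular monomer signals. If the linear band overlaps the loading control, use f = 2(1 − R). R is the circular monomers' share of the lane just after replication, divided by their maximum share without collapse. Use the same formula for both plasmids.

3. Purify and digest at 120 minutes. Normalize the target fragment to a fragment Cas9 cannot nick, then to the dead control.

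4. Score the excess over 1 − f/2, adjusted for replication efficiency. An inflated f mimics repair, and disappearing breaks do not prove synthesis.

5. Inspect the whole lane, and characterize smears or shifted bands before declaring repair absent.

6. Keep the array if it clearly exceeds baseline and repairs as well per collapse. If it repairs less, use repressor-protected nicks, or one target when Cas9 is essential, without assuming that one target repairs fully. If neither plasmid exceeds baseline, test the extract with protected nicks.

To make those, alternate six tet operators with five Nb.BsmI sites on one strand, then nick and gel-purify. Inhibit resealing by prebinding about 36 μM Tet repressor for one hour and adding 5 μM to the nucleoplasmic extract mix. Leave repressor out of the no-collapse control. In egg extract, this gives nearly complete collapse and control-level synthesis, often with repeats deleted.

He asks, "What goes wrong on the array, and would the answer change your advice?"

Nick number alone is ruled out, because five enzyme-free nicks permit completion. Bound Cas9 molecules may get in the way, or part of the product may run outside the scored band. The comparison is useful under either explanation, so add the one-target plasmid to the first run.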